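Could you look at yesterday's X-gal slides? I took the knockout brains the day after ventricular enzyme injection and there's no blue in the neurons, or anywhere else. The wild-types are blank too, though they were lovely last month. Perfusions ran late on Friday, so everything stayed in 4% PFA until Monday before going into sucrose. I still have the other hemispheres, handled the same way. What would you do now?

I can't see the slides, but the weekend in PFA almost certainly killed the enzyme. With blank wild-types, this run says nothing about delivery, and the other hemispheres will have suffered equally.

Stain a few of their sections beside last month's wild-type tissue, if any remains unstained, using fresh X-gal at about pH 4.2. If only the older tissue turns blue, it was fixation. If neither does, check the pH and reagents.

Washing won't restore activity, so use the remaining hemispheres for β-galactosidase immunostaining with citrate retrieval, NeuN and an uninjected knockout control. That can show uptake, though not activity.

For activity, repeat with two to four hours of postfixation at 4°C. When perfusions run late, cold 30% sucrose is the safe place to leave brains until Monday. Also collect at 48 hours this time. The day after injection, activity is still mainly around vessels, so negative neurons that early, even by immunostaining, needn't mean delivery failed.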